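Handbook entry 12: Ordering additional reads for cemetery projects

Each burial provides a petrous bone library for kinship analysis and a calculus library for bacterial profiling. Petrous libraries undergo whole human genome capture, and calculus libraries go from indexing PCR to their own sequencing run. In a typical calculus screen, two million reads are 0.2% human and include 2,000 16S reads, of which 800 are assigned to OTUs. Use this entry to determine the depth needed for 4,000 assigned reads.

1. Confirm the history of the library being profiled. When calculus has itself been through whole human genome capture, its OTU assignment rate can fall by around half, and neither low human content nor a normal 16S proportion rules that out. In this workflow only the bone libraries are captured, so ordinary scaling applies to the calculus.

2. Divide the target by the screen's assigned count and multiply by the screen's depth. Here, 4,000 ÷ 800 × two million gives ten million reads in total. This works because both runs draw on the same shotgun library.

3. Order that depth with the usual margin for uneven pooling. Doubling it would spend money on a loss these libraries have no reason to suffer.

4. Review library complexity, as for any deeper run, because duplicate reads add no information about the community.

5. Reuse the screening pipeline and database, since changing either can shift the assignment rate. Then rarefy to a common assigned count so that burials are compared on equal terms.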